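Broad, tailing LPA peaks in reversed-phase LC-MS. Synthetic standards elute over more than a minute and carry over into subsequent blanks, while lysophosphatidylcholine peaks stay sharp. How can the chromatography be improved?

The likeliest cause is LPA's exposed phosphate binding to metal in the column frits, tubing and needle. That explains both tailing and carryover, and why LPC, a phosphate diester, stays sharp. Work through these in order:

1. Check the mobile phase. Start with 5 mM ammonium formate and 0.5% formic acid in both water and a methanol-rich organic solvent. Adding about 5 µM medronic acid helps mask metal sites, though you should check for signal suppression.
2. Reduce metal contact. A PEEK-lined or coated column is usually the most durable fix, ideally with inert tubing. A short, well end-capped C8 also limits excessive retention.
3. Passivate the remaining steel. If the manufacturer permits, flush with about 0.5% phosphoric acid with the column and MS disconnected, then rinse thoroughly.
4. Improve the injection. Inject 2 to 5 µL in methanol/water and use an isopropanol-rich needle wash with about 0.1% ammonia.

To locate the carryover, follow a high standard with a gradient run without injection, then a solvent blank. A peak in the first points to the column, while a larger one in the second implicates the injector.

If tailing persists, try ammonium bicarbonate near pH 9 on a base-stable column. As peaks sharpen, a small earlier peak may appear, which is usually the 2-acyl isomer.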